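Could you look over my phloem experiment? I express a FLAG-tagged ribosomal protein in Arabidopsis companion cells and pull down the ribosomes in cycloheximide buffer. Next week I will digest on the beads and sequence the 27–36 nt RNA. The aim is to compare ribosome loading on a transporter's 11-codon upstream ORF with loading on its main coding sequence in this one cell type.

Recover about 20–38 nt from your pull-down instead. Tagged or not, ribosomes with empty A-sites leave 21–25 nt fragments, even in cycloheximide. These can cluster near starts, and one lab's work also places them at stops and in leaders. Dropping them therefore probably costs your tiny upstream ORF proportionally more signal than the main ORF, though possibly not much more.

Verify that the short reads show three-nucleotide phasing, then compute your per-codon loading ratio with and without them. Labs disagree about this pattern, so let that comparison show whether it matters in companion cells.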